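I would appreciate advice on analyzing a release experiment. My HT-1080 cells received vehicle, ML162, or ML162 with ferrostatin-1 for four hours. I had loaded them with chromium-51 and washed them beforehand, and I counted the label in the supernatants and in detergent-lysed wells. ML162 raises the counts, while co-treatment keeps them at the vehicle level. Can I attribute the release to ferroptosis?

The standard approach compares rescued wells with vehicle, which misleads when ferrostatin-1 also lowers basal production of the analyte, as it can for prostaglandins. Your analyte, however, is a preloaded label. Cells cannot synthesize it, and fresh medium supplies none for them to consume, so the standard comparison is sound. Calculate specific release as 100 × (sample − vehicle)/(detergent − vehicle). Compare ML162 with co-treatment across independent experiments, and report the difference with its confidence interval. A reproducible return to baseline supports leakage through ferroptotic membrane damage.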